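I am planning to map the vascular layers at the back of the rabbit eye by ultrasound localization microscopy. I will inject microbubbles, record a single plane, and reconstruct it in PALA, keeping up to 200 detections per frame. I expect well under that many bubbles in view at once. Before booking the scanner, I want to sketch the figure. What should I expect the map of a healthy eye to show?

I should reconstruct the recording twice, changing nothing but the removal of the cap. At 200, PALA can erase the rabbit's entire retinal layer, even when I expect fewer bubbles than that. A blank retina therefore wouldn't justify blaming anatomy, flow or my acquisition. If uncapping brings out coherent vessels above the vitreous background, the cap hid them. That map will hold too many false localizations to quantify, so it is only my diagnostic. For measurements, I'll copy a complete pipeline that resolves the retina with low background before adjusting any part.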